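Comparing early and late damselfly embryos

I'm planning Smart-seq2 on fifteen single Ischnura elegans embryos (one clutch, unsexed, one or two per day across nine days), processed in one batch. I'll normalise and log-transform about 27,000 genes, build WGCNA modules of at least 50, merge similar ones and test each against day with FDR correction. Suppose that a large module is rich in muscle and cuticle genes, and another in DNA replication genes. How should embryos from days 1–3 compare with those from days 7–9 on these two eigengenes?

Embryos from days 1–3 should score high on the DNA replication eigengene and low on the muscle and cuticle eigengene. Those from days 7–9 should show the reverse. This assumes that each eigengene follows its module's average expression, as it does by default in WGCNA. A signed network will keep rising and falling genes in separate modules.

Early insect embryos divide their nuclei rapidly and carry abundant maternal transcripts for replication machinery. As tissues differentiate, division slows and those transcripts become a smaller share of the library. Myosins, troponins and cuticle proteins rise later, as the larval body forms. Replication should therefore decline, while the muscle and cuticle module may stay low for several days before climbing steeply, with the timing depending on rearing temperature.

Could one or two embryos per day be too few to see this? Fifteen is small for WGCNA, so exact module membership and hub rankings will be unstable. To obscure this contrast, however, differences between embryos of similar age, including sex and amplification noise, would have to rival the many-fold changes of development. That is unlikely, especially as each eigengene summarises at least 50 genes and the test against day uses all fifteen embryos.

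Expect clearly separated early and late groups, with replication correlating negatively with day and muscle and cuticle positively, both probably surviving FDR correction.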